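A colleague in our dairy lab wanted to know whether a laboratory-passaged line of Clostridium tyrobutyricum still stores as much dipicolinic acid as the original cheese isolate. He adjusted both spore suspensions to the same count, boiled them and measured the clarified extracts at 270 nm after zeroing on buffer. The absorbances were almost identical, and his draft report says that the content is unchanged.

The question is still open. Absorbance at this wavelength includes stray proteins and nucleotides, which may differ between lines and can disguise an almost total loss of dipicolinic acid.

I would ask him to pair each hour-long boil with an equal portion of the same preparation kept at 37°C, then report both supernatant readings and their difference. Absorbance already present without boiling cannot be credited to stored material. Both portions should also go through a calibrated terbium fluorescence assay (excite at 270 nm, detect at 545 nm). If spike recovery is good, that result decides the matter.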